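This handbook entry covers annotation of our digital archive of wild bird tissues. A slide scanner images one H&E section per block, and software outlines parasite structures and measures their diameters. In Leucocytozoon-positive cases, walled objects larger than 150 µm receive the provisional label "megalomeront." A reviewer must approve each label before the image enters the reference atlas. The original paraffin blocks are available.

The label rests on size and a wall, with no requirement for a central body, the greatly enlarged host nucleus. Ordinary meronts crowded into a vessel can reach 300 µm and pass the same filter.

1. Order adjacent 2 µm sections and deeper levels, because one scan can miss a central body.
2. Stain for alpha-smooth muscle actin to reveal vascular muscle or pericytes. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal vessels.
3. Align the scans and seek lining cells, branches and erythrocytes inside an intact wall. Several features must agree, because capsular myofibroblasts can express actin and ruptured megalomeronts admit blood.
4. Enter "intravascular meront cluster" when labeling and anatomy both indicate a vessel. Approve "megalomeront" for one enlarged host cell with a central body. Mark everything else undetermined, so that guesses stay out of the atlas.
5. Refer Haemoproteus coinfections and chicken L. caulleryi cases separately, because these rules do not transfer.
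6. Save every level for rechecking, since the accuracy of these criteria is unknown.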